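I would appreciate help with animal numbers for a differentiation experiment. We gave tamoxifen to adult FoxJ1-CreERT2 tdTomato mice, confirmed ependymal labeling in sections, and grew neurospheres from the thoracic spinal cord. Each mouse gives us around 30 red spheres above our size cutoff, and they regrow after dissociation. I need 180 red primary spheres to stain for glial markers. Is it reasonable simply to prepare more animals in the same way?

Yes, 180 divided by 30 gives six mice, and a spare would cover a poor dissection. Ependymal labeling yields almost no labeled spheres in the adult lateral ventricle, where electroporation or FoxJ1 tracing essentially misses the sphere-forming lineage. There you would use tamoxifen-induced GFAP-CreERT2. Your tissue is spinal cord, where FoxJ1-positive cells do form spheres, and your estimate already comes from full-sized spheres that survive passaging. Keep the same mouse line, induction schedule and size cutoff, and go ahead with the differentiation experiment.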